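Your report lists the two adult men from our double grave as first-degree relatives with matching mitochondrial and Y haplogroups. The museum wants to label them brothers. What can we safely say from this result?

Brothers is the most likely reading, but father and son is not excluded.

- First-degree means either full brothers or father and son, and both share a Y lineage.
- Matching mitochondrial DNA favours brothers, who inherit it from the same mother. A father and son can also match if the boy's mother carried that lineage, particularly a common one.

A safe label would be "DNA shows that these men were close relatives, most likely brothers."

To drop "most likely", ask us whether coverage allows a test of shared chromosome segments, for example with KIN, using the existing data. Brothers share both copies across about a quarter of the genome and neither across another quarter, whereas father and son share one copy throughout.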